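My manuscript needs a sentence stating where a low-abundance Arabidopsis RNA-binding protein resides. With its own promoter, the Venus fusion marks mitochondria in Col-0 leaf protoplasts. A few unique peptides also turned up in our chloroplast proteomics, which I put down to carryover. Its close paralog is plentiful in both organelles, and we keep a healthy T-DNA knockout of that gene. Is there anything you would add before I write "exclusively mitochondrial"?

Yes, image that same fusion in the paralog's knockout. The chloroplast peptides may be real, because a plentiful, redundant paralog can leave its scarce partner invisible in one compartment, even with longer exposures.

Verify the knockout, then transfect it in parallel with Col-0. This comparison carries the most weight because it keeps the native promoter. For a second test, transfect Col-0 with a UBIQUITIN10-driven fusion. Include the tagged paralog as a chloroplast positive control, and set background from stained, untransfected cells of each genotype.

A day later, image at matched settings chosen for faint chloroplast signal. Check overlap with chlorophyll in single planes and note the proportion of positive cells per preparation.

If both tests reveal chloroplast Venus, report both organelles and the conditions used, leaving the wild-type share open. An overexpression-only signal is less convincing because excess protein can be misdirected. Check also whether your transcript rises in the knockout. This effect is sparsely documented and its mechanism is unknown, so a second allele would strengthen your claim.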